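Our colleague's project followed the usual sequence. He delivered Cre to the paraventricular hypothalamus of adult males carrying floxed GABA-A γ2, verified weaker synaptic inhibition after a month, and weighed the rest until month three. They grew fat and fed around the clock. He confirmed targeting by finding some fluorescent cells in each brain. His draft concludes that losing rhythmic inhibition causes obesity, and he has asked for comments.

The conclusion is premature, because a few fluorescent survivors cannot exclude a lesion. This deletion can disinhibit neurons at one month and kill them by months two to three, producing the same phenotype. That evidence is mainly qualitative, so he should obtain reporter-independent neuron counts and cleaved caspase-3 staining at each month, including Cre-injected wild types. The rhythm claim requires swapping native γ2 for a constantly expressed copy in adults, then showing that protein is level and near normal, inhibition persists without daily variation, and neurons last to the endpoint.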